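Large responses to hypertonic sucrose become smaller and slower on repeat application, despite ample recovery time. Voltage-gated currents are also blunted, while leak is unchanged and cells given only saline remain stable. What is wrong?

Most likely your series resistance is rising. Hypertonic solution shrinks the cell, which can draw membrane or cytoplasm into the pipette tip. Poorer access both filters the currents and increases the voltage error, so sucrose responses and voltage-gated currents suffer together while the seal and leak stay unchanged. At 3 nA, going from 8 to 20 megohms raises the uncompensated error from 24 to 60 mV.

To check, give a 5 mV step before each application and after washout, with whole-cell cancellation and compensation off. A smaller, slower capacitive transient with roughly the same area means that access has worsened. Any test pulses in your existing files may already settle it.

Use 2 to 3 megohm pipettes, get a complete break-in, and aim to start below 10 megohms. Compensate by 70 to 80% and readjust between applications. Keep sucrose just long enough to reach the plateau, often 4 to 5 s at 500 mM, and wash it off promptly. Gentle suction often reopens the tip. For very large glutamatergic responses, a partially blocking concentration of kynurenic acid reduces the voltage error, provided you use it in every group. Set an exclusion rule in advance, such as resistance above 15 megohms or a change over 20%.

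If access proves stable, the next suspect is lingering sucrose, from poor washout or a dribbling barrel, which keeps the cell shrunken and the pool partly depleted. Dye in the line will reveal this, and a continuous saline stream between applications should cure it. Otherwise, suspect osmotic injury, check the solution's osmolarity and shorten the exposure.

Should repeats remain unreliable, use only the first application from each neuron and compare between cells.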